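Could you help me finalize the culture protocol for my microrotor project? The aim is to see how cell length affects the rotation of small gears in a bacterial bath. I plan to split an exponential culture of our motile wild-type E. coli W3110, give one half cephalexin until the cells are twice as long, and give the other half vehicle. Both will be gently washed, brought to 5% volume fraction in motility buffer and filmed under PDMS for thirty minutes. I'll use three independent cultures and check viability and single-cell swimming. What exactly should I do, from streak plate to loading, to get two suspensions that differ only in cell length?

Cephalexin blocks division while growth continues, so roughly one mass doubling should give doubled length with little lysis. Division could resume after washing, but should be slight over thirty minutes in buffer that cannot support growth. Oxygen demand is high at 5%, although a shallow chamber under thin PDMS, with glucose available, should sustain swimming.

Crowding raises a less obvious problem. W3110 carries flu, encoding the self-binding adhesin antigen 43. Cells that swim normally when dilute can clump when concentrated, and elongation may change how readily they stick. The gears could then report aggregation while viability and single-cell swimming both look fine. Expression is phase variable, so colonies may also differ. Clumping is not certain, but is likely enough to justify using a flu deletion in both arms.

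Streak that derivative on LB agar and start three overnight cultures from separate colonies in tryptone broth at 30°C. Dilute each 1:100 into 200 mL and shake at 30°C to an OD600 near 0.3. Split, adding fresh cephalexin at about 20 µg/mL or vehicle. Harvest both when microscopy shows doubled median length, probably after 60 to 90 minutes.

Spin at about 1,500 g for ten minutes and wash twice at room temperature in 10 mM potassium phosphate, 0.1 mM EDTA, 67 mM NaCl and 0.01% Tween 80, pH 7.0, resuspending by rocking. Adjust to 5% using cell counts and measured cell volumes, which should leave about half as many long cells per millilitre. Run the planned checks, add about 50 mM glucose, and load immediately with wide-bore tips, alternating the order between cultures.

The recommended protocol therefore uses motile W3110 Δflu, with one added check that both suspensions remain dispersed and active at 5% through minute thirty. Length should then be the main difference, although longer cells will probably also carry more flagella.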